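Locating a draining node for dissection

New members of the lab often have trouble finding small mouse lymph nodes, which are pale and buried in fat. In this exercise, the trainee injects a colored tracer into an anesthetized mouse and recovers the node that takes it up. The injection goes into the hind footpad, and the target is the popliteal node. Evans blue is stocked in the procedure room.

1. Use the stocked Evans blue. Its spread is a problem when assigning neighboring gut segments to their nodes, where Chinese calligraphy ink is preferred and India ink fails to drain visibly. The footpad has an established route to the popliteal node, so there are no segments to confuse.
2. Inject the approved volume under the footpad skin, where lymphatics readily collect the dye.
3. Maintain anesthesia for about ten minutes to let color accumulate.
4. Euthanize the mouse and dissect behind the knee, where the blue node will stand out against the fat.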